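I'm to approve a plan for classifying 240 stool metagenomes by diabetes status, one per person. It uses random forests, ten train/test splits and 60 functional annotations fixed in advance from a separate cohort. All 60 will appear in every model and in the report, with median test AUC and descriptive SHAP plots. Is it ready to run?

Importance scores across repeated splits make me think of consensus lists. When membership requires clearing a cutoff every time, small changes in rank remove good candidates. In that setting SHAP can leave fewer survivors than Gini averaged over 20 forests, at similar accuracy, though labs differ and one should check on matching splits. Repeated pruning can also shed informative features when classes separate easily.

But both losses need the scores to control what stays. Here the panel is already fixed. An annotation could rank first in one split and last in another, and it would still be modelled and reported. I'll approve the plan as written: fit all 60 annotations in each training set, report the median test AUC, and draw the SHAP plots.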